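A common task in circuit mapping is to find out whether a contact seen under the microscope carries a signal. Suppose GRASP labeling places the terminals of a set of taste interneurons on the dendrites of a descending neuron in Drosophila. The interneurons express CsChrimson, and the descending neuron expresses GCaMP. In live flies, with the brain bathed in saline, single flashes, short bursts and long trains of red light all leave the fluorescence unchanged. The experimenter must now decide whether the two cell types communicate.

Inhibition in the intact brain can hide a working connection under every light pattern. Before calling it nonfunctional, bathe the brain for 15 minutes in 150 µM picrotoxin plus 50 µM CGP54626, blocking GABA-A, glutamate-gated chloride and GABA-B receptors. Repeat the stimulation in the drugs while imaging the dendrites, and also try the mixture with 300 µM picrotoxin. Disinhibition releases spontaneous activity, so accept only light-locked responses absent from identically treated flies lacking retinal. Report both conditions. These starting doses come from one connection and cannot test synapses using the blocked receptors. Continued silence remains inconclusive.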